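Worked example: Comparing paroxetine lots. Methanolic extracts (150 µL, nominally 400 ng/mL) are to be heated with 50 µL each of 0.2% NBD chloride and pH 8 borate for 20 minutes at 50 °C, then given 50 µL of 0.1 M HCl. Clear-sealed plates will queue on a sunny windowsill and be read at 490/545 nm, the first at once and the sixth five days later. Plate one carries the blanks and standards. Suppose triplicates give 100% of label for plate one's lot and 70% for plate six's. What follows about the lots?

NBD chloride reacts with paroxetine's secondary amine to form a fluorescent derivative, and the acid stops the reaction and suppresses background from hydrolysed reagent. Signal measures drug content only if samples and standards retain the same fluorescence per molecule until they are read.

Could the wait upset that? An hour in the dark would matter little, but NBD derivatives photobleach, and a clear seal admits the blue light they absorb. Five days of sun and warmth in acidic solution could readily remove 30% of the signal or more. The standards were read fresh, so they cannot correct for this loss, which pushes plate six in exactly the direction observed. Its triplicates all aged together, so their agreement offers no reassurance.

No difference between the lots has therefore been established. The first is at label, while the sixth could be at full strength or truly low. Derivatise fresh extracts of both side by side, protect them from light, and read them promptly with blanks and standards on the same plate.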